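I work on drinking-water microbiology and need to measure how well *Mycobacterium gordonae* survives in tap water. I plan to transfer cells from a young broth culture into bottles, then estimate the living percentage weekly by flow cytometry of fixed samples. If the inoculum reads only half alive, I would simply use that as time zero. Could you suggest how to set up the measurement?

Live/dead readings arise when esterases trap fluorescent calcein inside cells and Sytox enters through damaged membranes. Young *M. tuberculosis* H37Rv stained this way and then fixed reads about 90–95% calcein-only, so provisionally expect that of your species and question a half-live inoculum.

Apply calcein violet-AM and Sytox green before fixing. Gate using unstained cells, stained young untreated cells and stained heat-killed cells. Expect roughly 90% live from young cells, almost none from killed cells and half from an equal mixture. Trace any shortfall through gates, culture age, dye freshness and clumping before inoculating the bottles.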